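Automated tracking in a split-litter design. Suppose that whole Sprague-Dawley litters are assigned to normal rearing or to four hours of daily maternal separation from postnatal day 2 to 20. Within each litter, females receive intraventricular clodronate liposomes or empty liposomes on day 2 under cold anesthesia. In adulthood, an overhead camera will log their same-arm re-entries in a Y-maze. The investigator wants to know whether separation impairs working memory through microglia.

Comparing sisters controls for litter, and automated tracking limits observer bias. Neither reveals the effect of something that every pup receives, and here every pup receives liposomes, cooling and a needle.

On day 2, empty liposomes are biologically active. Relative to saline, they reduce the percentage of amoeboid microglia in frontal cortex by the next day, a change not detected after injection on day 10 under isoflurane. Engulfing the particles might act as a second challenge alongside separation, although this is conjecture. If so, clodronate would be preventing a deficit that the experiment helped to produce.

Split each litter four ways, among no injection, saline, empty liposomes and clodronate. Use enough litters to test the interaction of rearing with treatment, and include litter in the model. For each treatment, subtract the mean re-entries of normally reared females from those of separated females.

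A clearly larger difference with empty liposomes than with saline calls for liposome-free depletion. Similar deficits mean that liposomes are not required, but leave the procedure untested. Credit separation alone only when the uninjected females are impaired too.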